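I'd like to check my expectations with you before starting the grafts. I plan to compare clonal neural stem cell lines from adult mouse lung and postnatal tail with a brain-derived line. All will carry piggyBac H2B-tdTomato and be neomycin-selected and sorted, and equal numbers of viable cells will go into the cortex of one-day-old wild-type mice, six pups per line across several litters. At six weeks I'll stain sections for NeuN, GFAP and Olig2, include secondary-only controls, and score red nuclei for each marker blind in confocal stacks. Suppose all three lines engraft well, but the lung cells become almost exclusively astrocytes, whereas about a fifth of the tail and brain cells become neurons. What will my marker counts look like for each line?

The obvious expectation is that lung grafts give mostly GFAP-associated red nuclei and almost no NeuN, while tail and brain grafts give about 20% NeuN-positive nuclei, with the rest largely glial.

What could undo that? You are matching a nuclear label to markers in different compartments. NeuN and Olig2 are nuclear and easy to assign, but GFAP lies in filaments around the nucleus and in processes. More importantly, many cortical grey-matter astrocytes have little detectable GFAP. Confocal stacks help with assignment, and grafted astrocytes often express it well, but the GFAP count may still fall below the true astrocyte fraction. Some astrocytes also retain Olig2, so that marker alone won't establish oligodendrocyte fate. Neither effect makes an astrocyte NeuN-positive or hides a fifth of cells becoming neurons.

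So the expected contrast holds. Lung should show near-zero NeuN and predominantly GFAP among marker-positive cells, with some unassigned nuclei. Tail and brain should each show roughly 20% NeuN, with the remainder divided among GFAP-positive, Olig2-positive and unlabelled cells.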